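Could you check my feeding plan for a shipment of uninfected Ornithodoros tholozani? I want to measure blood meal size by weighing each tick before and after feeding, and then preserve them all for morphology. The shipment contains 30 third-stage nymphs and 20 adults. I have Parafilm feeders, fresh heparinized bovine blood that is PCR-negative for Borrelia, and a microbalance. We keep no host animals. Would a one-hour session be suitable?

A short meal through Parafilm is the usual first choice, and it is right here. Membranes become a problem in this species at the larval stage, when the ticks appear too small to attach and are instead immersed in blood overnight. You have only third-stage nymphs and adults, and you will not be breeding them, so go ahead as planned.

Extract lipids from acaricide-free dog hair in 2:1 chloroform and methanol, working in a fume hood. Spread the extract on the side of the film that the ticks will touch, and wait until all the solvent has gone. Use hair from the same animal throughout. You can leave the film intact, since needle holes are intended for first-stage nymphs.

Weigh the ticks, keeping track of individuals, and set five of the same stage over 1.5 mL of blood at 37°C for an hour. Reweigh each promptly when it detaches, because soft ticks shed coxal fluid during or soon after a meal. Report net weight gain by stage, along with the proportion that fed.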